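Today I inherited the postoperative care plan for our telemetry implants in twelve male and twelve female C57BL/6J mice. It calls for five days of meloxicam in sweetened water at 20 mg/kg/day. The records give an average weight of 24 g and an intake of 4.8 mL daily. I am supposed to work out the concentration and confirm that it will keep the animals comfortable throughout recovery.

Normally I would calculate 20 × 0.024 ÷ 4.8 = 0.1 mg/mL and weigh bottles, but that verifies only daily intake. Mice drink mostly after dark, and meloxicam's 2.3-hour half-life leaves 0.5^(12 ÷ 2.3), about 3%, after twelve hours without drinking. Daytime levels would sink below the estimated therapeutic range, possibly leaving pain untreated. Meanwhile, five days at this dose could damage the gut and make our females in particular seriously ill. I will propose carprofen to our veterinarian, arrange separate surgical cover, and confirm relief late in the light phase.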